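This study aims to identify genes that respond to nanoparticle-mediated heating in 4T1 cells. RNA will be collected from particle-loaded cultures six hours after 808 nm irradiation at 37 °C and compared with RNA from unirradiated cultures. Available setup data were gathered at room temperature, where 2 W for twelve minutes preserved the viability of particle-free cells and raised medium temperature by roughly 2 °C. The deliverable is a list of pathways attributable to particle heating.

Sequencing will wait until laser power has been requalified at 37 °C. We anticipate injury from 2 W alone, because the warmer baseline can lower tolerance some three- to fivefold. Such injury would contaminate the pathway list. A small thermal dose inferred from medium temperature cannot exclude it, as the reading may not represent the cell layer.

Particle-free cultures will receive 0, 0.2, 0.4, 0.6, 0.8 and 1 W in the final heated configuration. Viability at 24 hours will be the ratio of blank-corrected metabolic signal to that of sham wells matched for time and temperature, checked by cell counts and death staining. The working power will lie below the earliest decline and preserve 90% viability across three experiments. Support for the anticipated reduction is limited, so the series will be extended if it misses the threshold.

After loading at a separately verified nontoxic concentration and washing, we will sequence untreated, light-only, particle-only and combined groups. Pathways will be derived from the light-by-particle interaction, since even a survivable exposure can alter transcription.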